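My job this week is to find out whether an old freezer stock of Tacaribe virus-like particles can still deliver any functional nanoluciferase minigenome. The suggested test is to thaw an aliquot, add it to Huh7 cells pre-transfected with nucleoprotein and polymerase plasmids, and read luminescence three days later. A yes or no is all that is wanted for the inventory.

Do the helpers matter here? They would if I were measuring interference by Tacaribe deletion genomes, since generously supplied Huh7 targets largely lose that difference. I would then rely on untransfected cells.

But I am comparing no levels of inhibition. I only need to detect delivery, and extra signal helps with that. I will use the pre-transfected cells, wash after uptake, and record a yes if the final reading clearly beats both an immediate post-wash reading and supernatant from producers without polymerase.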